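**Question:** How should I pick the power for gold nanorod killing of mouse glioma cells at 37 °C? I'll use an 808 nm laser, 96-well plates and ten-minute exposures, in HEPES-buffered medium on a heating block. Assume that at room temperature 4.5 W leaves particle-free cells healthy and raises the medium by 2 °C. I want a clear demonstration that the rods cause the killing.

**Best answer:** People usually fret about pH outside the incubator, but HEPES covers an exposure this short. The weak point is that everything you know about tolerance comes from a colder starting state. A stress can look harmless simply because there is plenty of margin to absorb it, and an average over the whole sample says little about its hottest spot.

Here it's tempting to add 2 to 37 and calculate a negligible thermal dose. But damage begins around 41–45 °C, and the illuminated cells are probably hotter than the probe suggests. You would choose too much power and credit the rods with the laser's killing.

Expect 4.5 W to be harmful. Tolerated power can fall three- to fivefold at 37 °C, although that range rests on little evidence and will vary between rigs. Titrate particle-free cells at 0, 0.5, 1, 1.5, 2 and 2.5 W, using your final plate, volume and block. After 24 hours, normalise blank-corrected metabolic signal to unirradiated wells warmed equally long, count cells and stain for death. Choose a power below the first decline that keeps 90% viability across three experiments.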